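It is easy to assume that two batches of peptide and messenger RNA, mixed to one recipe, must be equally toxic to cells. Yet a batch refrigerated for weeks can be milder. Excess free peptide probably causes the harm, and possibly binds to the particles or tube during storage.

Likewise, a fragile drug metabolite can be absent from extensively processed plasma although nearly all the radioactive label is recovered. It probably turns into another labelled compound along the way. In each case, knowing the total hides a change of form over time.

**Exercise**

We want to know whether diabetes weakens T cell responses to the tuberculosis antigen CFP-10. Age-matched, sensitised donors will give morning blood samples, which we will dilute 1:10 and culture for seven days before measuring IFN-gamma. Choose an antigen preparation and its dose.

**Solution**

The culture week is our storage or processing period, and the antigen added is our known total. Only the portion still in a usable form can sustain T cell proliferation. Short peptides are probably degraded by blood proteases, so both groups could read near zero, concealing a real difference.

Overlapping pools can give little IFN-gamma in this assay despite working overnight. Choose recombinant CFP-10 at 5 µg/mL, aiming below 0.1 EU/mL of endotoxin, with a similarly produced irrelevant protein as a control. Protein's advantage is an observation that the analogies couldn't supply, and reports of it are mixed. Check it by testing both preparations overnight and at day seven in sensitised and unexposed donors. If peptides succeed only overnight, reserve them for short assays.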